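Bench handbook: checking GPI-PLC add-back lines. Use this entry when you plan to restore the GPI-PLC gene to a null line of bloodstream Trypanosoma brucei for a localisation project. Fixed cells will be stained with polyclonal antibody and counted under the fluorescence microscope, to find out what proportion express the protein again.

A cell lights up only when antibody can reach and recognise its target. Direct 37°C formaldehyde fixation leaves GPI-PLC dark, even with Triton, so expressing cells look negative.

1. Add five volumes of ice-cold buffer immediately to chill the cells.
2. Pellet at 4°C and resuspend cold, since handling may also matter.
3. Fix in 3% paraformaldehyde at 0°C for 10 minutes to retain staining.
4. Stain wild-type and null cells for GPI-PLC too, because coat and tubulin controls miss this failure.

Count only slides prepared this way.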